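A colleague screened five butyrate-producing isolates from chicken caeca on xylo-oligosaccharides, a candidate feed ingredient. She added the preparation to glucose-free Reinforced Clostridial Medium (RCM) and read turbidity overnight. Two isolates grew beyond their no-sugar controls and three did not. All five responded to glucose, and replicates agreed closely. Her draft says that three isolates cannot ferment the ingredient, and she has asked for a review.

A turbidity curve arises from a strain, a sugar and a basal medium acting together, so a flat result may belong to the medium. Replicates all share that influence, and glucose bypasses the extra enzymes and transporters that oligosaccharides require. Clostridia that look negative on 2′-fucosyllactose (2′-FL) in RCM, for example, can consume it in yeast-Casitone medium. The evidence is narrow and may not extend to her sugar, so her three negatives are undetermined until she checks. The first two steps matter most.

1. Run RCM beside yeast-Casitone medium, which contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Use the same substrate concentration in both. Give each no-sugar, glucose and uninoculated controls, and include a known user.
2. Examine every final supernatant by thin-layer chromatography beside uninoculated medium, the starting preparation and xylose. Chains that disappear while their fragments accumulate show only cleavage.
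3. Record growth throughout a 48-hour incubation to catch late starters. Subtract each medium's no-sugar curve area from its substrate curve area, and weigh the difference against replicate scatter.
4. Compare acetate and butyrate with the no-sugar cultures.
5. Consult the genomes of remaining negatives before trying more media, asking whether enzyme and sugar can meet. With 2′-FL, a GH95 fucosidase implicates the medium mainly when it is predicted to be secreted or comes with a fucosyllactose transporter. Her sugar needs different genes, but she should likewise check both secretion and uptake.
6. Report use wherever substrate loss accompanies extra growth or acid, giving the medium and extent. Report "use not detected", with conditions, if the substrate survives in both media while the known user consumes it.

A positive would describe behaviour in culture and would not establish use inside a chicken.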